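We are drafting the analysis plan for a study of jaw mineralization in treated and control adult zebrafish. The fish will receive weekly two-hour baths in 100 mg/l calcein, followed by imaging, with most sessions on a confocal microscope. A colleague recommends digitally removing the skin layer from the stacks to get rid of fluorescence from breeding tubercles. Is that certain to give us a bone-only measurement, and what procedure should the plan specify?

**Confidence in the correction.** No, it is not certain. Exclusion by depth is the first thing to try, but it is not a validated correction, so we will inspect the separation in our own stacks.

**Rationale.** Calcein does stain the keratinized caps of jaw tubercles. In adults, a disc or row can go dark overnight and become stainable again after 7–14 days, probably as caps are shed and renewed. Weekly whole-jaw values could therefore show false losses and gains that neither a baseline nor a prestaining image can correct.

**Initial check.** We will stain a few study-age fish per group and image them from below and sideways at the bone settings. If superficial discs or rows glow, we will compare values with and without them and exclude them if the difference matters. If none glow, we will restain two weeks later, omitting masking if the result is still negative. If the check cannot be done, we will exclude them.

**Separation by depth.** Stacks will run from the skin surface into bone at fixed settings. We will use orthogonal views to distinguish caps from deeper bone and set the boundary separately in each stack. The epidermis will be masked before any projection is made, and we will review the masked views for remaining cap signal.

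**Separation by position.** If the layers cannot be distinguished, or only widefield imaging is available, we will try mapping tubercles in reflected light and fluorescence, including shallow, freshly shed ones. Every area occupied at any session will be omitted, with a margin for glow. Background regions will lie outside these areas, and one region clear in all groups will be used throughout.

**Records and outcome.** Spawning dates will be logged, since shedding is particularly expected afterward. We will compare groups over time using the mean intensity of a landmark-defined bone region minus background, keeping the imaging mode consistent within each comparison.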